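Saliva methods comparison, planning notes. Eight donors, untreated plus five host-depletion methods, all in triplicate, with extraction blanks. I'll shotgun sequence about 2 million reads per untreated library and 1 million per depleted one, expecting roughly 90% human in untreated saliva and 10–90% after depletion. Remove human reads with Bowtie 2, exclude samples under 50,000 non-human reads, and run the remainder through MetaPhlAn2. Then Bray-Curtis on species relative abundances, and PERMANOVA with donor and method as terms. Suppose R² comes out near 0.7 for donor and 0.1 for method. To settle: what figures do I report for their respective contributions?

If these figures turned out wrong despite clean blanks, I would look first at microbial read depth, which blanks can't assess and which varies with method. Shallow libraries miss rare species, so a depth difference could pass for a method effect.

Your untreated libraries should give about 200,000 non-human reads and your depleted ones about 100,000 to 900,000, so the deeper untreated sequencing offsets much of the imbalance. MetaPhlAn2 uses only reads hitting its markers, but that should still mean roughly thousands per sample. Bray-Curtis on relative abundances is driven by common species, which will be reasonably measured at those depths. To change your conclusion, species dropping out would need to carry a substantial share of total abundance, whereas they probably carry a few percent. Subsampling to 100,000 reads would be an easy confirmation, and I would expect little movement.

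The other candidate is the exclusion threshold, since losing samples mainly from poor methods would unbalance the design and make sequential R² depend on term order. However, even your worst expected library has twice the cutoff, so exclusions should be few and the terms nearly independent.

Report that donor explains about 70% and method about 10% of the variation in species-level Bray-Curtis dissimilarity. The remaining 20% is residual, including donor-by-method interaction and technical variation. Restrict permutations within donor when testing method. These figures apply to your eight donors and six treatments, including untreated, and the smaller method share can still include meaningful biases against particular taxa.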